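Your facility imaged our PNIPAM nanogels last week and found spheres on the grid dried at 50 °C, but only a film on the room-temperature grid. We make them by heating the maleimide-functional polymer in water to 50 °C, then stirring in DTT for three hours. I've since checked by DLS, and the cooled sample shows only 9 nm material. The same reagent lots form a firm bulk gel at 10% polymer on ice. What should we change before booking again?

I'd change when the DTT goes in. Your particles form at 50 °C but aren't being crosslinked, so they dissolve into 9 nm chains on cooling and dry as a film. The bulk gel shows that the reagents work when mixed cold and concentrated.

My first suspect is that the maleimides become inaccessible to DTT once the chains collapse, or hydrolyse during heating. Dissolve the polymer fresh at about 1 mg/mL in cold, dilute buffer, such as 5 mM MES at pH 5.5 to 6. Add DTT on ice and transfer immediately to a preheated 50 °C bath. The mild acidity suppresses hydrolysis and slows coupling while the particles form.

The other likely cause is stoichiometry. Excess DTT caps each maleimide separately instead of bridging two, and it is easy to overshoot in a dilute preparation. Use a fresh stock at 0.5 mol DTT per mol of maleimide, with vials at 0.25 and 0.75 alongside. If your current recipe is well above 0.5, correct that first. If none works, hold some polymer at 50 °C under your original conditions without DTT, freeze-dry it and repeat the bulk gel test. Failure to gel points to lost maleimides.

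If it still gels, even premixed DTT may be staying in the water as the chains collapse. Precipitating polymer and dithiol together may trap it inside. Dissolve the polymer in THF at 0.5 mg/mL and add DTT or the more hydrophobic 1,6-hexanedithiol. Immediately drip this into three volumes of vigorously stirred deionised water at 70 °C and hold for two hours, vented in a hood as the THF boils off. This is a thiol-acrylate route and may not transfer to the faster maleimides, so omit the usual amine catalyst and check that a small batch survives cooling. Failing that, try a polymer carrying more maleimide.

Please book once a sample cooled to 20 °C for at least an hour still shows particles by DLS, larger than at 50 °C and still present the next day. Dialyse it cold through a high cutoff membrane to remove salts and free chains, which would otherwise leave a film again. Send about 0.5 mg/mL in water with both DLS results, and ask for a negatively stained grid dried at room temperature. Properly crosslinked nanogels may look flattened and smaller than by DLS, but they should be distinct particles.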